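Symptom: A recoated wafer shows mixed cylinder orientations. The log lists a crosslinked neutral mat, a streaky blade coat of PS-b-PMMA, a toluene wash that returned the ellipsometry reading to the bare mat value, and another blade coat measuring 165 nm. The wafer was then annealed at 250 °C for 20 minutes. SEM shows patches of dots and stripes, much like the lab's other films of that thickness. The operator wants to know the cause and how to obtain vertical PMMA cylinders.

A hasty diagnosis would blame the two coating passes and send the operator looking for a buried boundary that does not exist. Coat count matters when a dried block copolymer layer survives beneath the next one. The layers then apparently order separately during early heating and can keep that orientation through the anneal.

Here, the wash brought the thickness back to that of the mat. The first coat was gone, so this is a single 165 nm film, and the lab's other films of that thickness are the proper comparison. Mixed orientation is unsurprising in a thick coat of PMMA cylinders.

Follow the ordinary procedure:

1. Confirm the hot plate temperature and the wafer's thermal contact.
2. Check the mat on a similarly washed spare by comparing its water contact angle with your usual value.
3. Coat and anneal a series of thinner films, and select a thickness that gives dots across the surface.
4. Inspect a cross-section to confirm that those cylinders reach the mat.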